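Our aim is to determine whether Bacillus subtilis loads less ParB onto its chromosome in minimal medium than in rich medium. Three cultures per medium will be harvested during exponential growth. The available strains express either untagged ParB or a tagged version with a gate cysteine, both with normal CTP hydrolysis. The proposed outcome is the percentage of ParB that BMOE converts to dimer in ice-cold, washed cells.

The primary outcome will instead be ChIP-qPCR enrichment of untagged ParB, measured with anti-ParB serum at parS, flanking DNA and a distant locus. Imaging of foci will provide a cross-check. Gate dimers are barely detectable in chilled cells even when ParB is well localized, so the gel would make it look unloaded. Blocking hydrolysis is no remedy, since those mutants cross-link strongly even without strong parS sites. We will check ChIP-seq peak widths before comparing totals, and will report the difference between media as a difference in local enrichment.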